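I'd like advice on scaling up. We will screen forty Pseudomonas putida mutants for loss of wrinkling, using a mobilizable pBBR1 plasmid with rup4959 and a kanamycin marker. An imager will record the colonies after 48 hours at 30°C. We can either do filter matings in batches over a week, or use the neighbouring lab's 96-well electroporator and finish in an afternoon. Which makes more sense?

Consider what counts as a hit: any strain in which the added gene has no visible effect. A screen of that kind also collects every clone whose construct has broken while keeping its resistance, and a photograph cannot tell the two apart.

For pBBR1 carrying rup4959, electroporation has been reported to cause rearrangements that conjugation does not. The observation is qualitative and has no known explanation, so I can't say whether a plate instrument would do the same, or suggest a safer pulse setting. Any loss of cyclase activity would inflate your hit list, and chasing false hits could easily cost more than the week saved.

Do the triparental matings. For each mutant, mix about 0.75 mL apiece of recipient, donor and pRK600 helper, wash, and leave on a 0.45 µm filter on plain LB agar overnight at 30°C. Select with 25 µg/mL kanamycin and 100 µg/mL nitrofurantoin. Include wild-type and empty-vector matings in each batch, and image at least 50 exconjugants per mutant. Treat a smooth strain as provisional until its plasmid digests like the original and it stays smooth after curing, remating and scoring 50 more. Those are the hits to complement.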